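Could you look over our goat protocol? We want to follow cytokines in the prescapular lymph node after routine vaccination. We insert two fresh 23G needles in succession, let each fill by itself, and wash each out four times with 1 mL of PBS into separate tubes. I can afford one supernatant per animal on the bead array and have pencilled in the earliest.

Plan on the second needle's first wash, unpooled, even if it looks bloody. Washing dilutes the contents about a hundredfold, so poor recovery can matter more than blood, and first passes tend to give weaker, more erratic profiles.

Check carryover by filling an identical needle with the same goat's blood, flushing with 1 mL of PBS, and processing it identically. This preference rests on sparse human evidence, so pilot both first washes. Compare overall abundance, agreement between goats, and the number of proteins detected in the aspirate but not its blood control.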